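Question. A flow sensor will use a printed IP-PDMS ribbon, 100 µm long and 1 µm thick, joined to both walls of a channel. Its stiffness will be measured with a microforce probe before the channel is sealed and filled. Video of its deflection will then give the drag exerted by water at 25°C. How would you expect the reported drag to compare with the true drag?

Model answer. The sensing element is constrained at both ends, and its environment changes after testing. Tension locked into such an element can supply much of its stiffness, and needn't survive the change intact.

Filling the channel is therefore the suspect step, and the drag will probably read high. Similar etched IP-PDMS beams lose about five-sixths of their stiffness on wetting, with little more lost through warming or two days of soaking. Eased shrinkage tension is a possible cause, and the factor for this ribbon is unknown.

The designer should probe the ribbon under water, along the flow direction and across the working deflections. Comparison with the dry curve should reveal the size of any error. A stress-free model can neither replace nor rescale this measurement, as wet beams can be three to eight times stiffer than such models allow. The drag conversion should rest on the underwater curve.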